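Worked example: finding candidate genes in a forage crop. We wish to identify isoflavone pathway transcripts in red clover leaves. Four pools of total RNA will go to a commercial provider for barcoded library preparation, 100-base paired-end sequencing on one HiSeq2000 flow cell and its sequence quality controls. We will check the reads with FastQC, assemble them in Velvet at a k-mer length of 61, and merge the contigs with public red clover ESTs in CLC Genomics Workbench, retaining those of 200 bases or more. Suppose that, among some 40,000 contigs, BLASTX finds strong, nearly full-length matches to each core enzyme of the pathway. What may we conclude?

Let's start with what a match tells us. A long, strong BLASTX alignment shows that our contig could encode a close relative of a known enzyme. Red clover leaves are rich in formononetin and biochanin A, so we have good reason to expect these transcripts.

Could the matches come from the public ESTs rather than our leaves? For an individual contig they could, since we merged both sources. It is unlikely across an active leaf pathway, and such a contig would still be a red clover candidate. Mapping our reads back will show which have support in our samples.

Next we consider gene families. Isoflavone synthase resembles other CYP93 enzymes, and related methyltransferases and reductases can use different substrates. In an outcrossing crop, assembly can also split alleles or blend close paralogues. This limits what we can say about copy number and exact specificity, but it is unlikely to manufacture nearly full-length matches to the whole pathway.

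Finally, a k-mer of 61 leaves only 40 k-mers per 100-base read, which disadvantages rare transcripts. That would matter if we were interpreting missing genes, but it does not undermine those we found.

We may conclude that we have candidate transcripts for every core step of the isoflavone pathway, which is what we set out to find. Those covered by our reads are expressed in the sampled leaves. They are suitable for primer design, cloning and expression studies, with their functions described as putative until tested.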